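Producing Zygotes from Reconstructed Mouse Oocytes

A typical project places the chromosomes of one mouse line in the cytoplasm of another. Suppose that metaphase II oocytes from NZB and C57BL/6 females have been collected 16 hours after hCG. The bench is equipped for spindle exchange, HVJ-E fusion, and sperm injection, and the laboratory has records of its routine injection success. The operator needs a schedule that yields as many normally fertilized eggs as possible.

The most important choice is when the sperm enters. It seems prudent to let reconstructed oocytes recover before injection, but aspiration and fusion can activate them, probably through calcium entry. HVJ-E does not eliminate this risk, and some spindles reach anaphase during the rest.

Begin, therefore, by injecting each intact recipient, avoiding its spindle. Place it at once in about 2.5 µM cytochalasin B for 5–10 minutes. Remove its spindle, collect the donor spindle, and trim away surplus cytoplasm. Expose half of this karyoplast to HVJ-E for 40–60 seconds, slip it beneath the zona, and hold it against the membrane for 3–5 minutes. Wash well, because lingering cytochalasin can prevent polar body extrusion. Handle only as many eggs as can be finished without waiting.

Divide the number showing two pronuclei and a second polar body by the number reconstructed. This proportion can stay close to that for injection alone. Experience across laboratories is mixed, however, and younger oocytes may gain less. Verify the benefit by trying both sequences on equally aged eggs in the same sessions.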